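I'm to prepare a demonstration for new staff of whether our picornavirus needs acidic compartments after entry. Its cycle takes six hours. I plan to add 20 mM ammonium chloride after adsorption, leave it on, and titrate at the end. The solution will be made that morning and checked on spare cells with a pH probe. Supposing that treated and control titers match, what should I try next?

Most people would suspect a bad solution, but the probe check covers that. I'm more bothered that the cells will have spent hours in the treatment before the busiest stage begins. Sustained challenges often lose their force. Fruit flies held in the cold stop making yolk, then resume without rewarming, probably because their arrest weakens.

My drug is their cold, and matching titers could make me teach that acidification is dispensable. Yet in one picornavirus whose yield survives continuous treatment, the same dose first given during exponential growth sharply reduces titer, for reasons still unsettled.

So next I'll vary the start time. Using our own growth curve, I'll treat separate cultures after adsorption, before the rise, midway, at its end and on the plateau, match medium changes, and harvest together. I'll call acidification dispensable only if every addition fails despite verified neutralization.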